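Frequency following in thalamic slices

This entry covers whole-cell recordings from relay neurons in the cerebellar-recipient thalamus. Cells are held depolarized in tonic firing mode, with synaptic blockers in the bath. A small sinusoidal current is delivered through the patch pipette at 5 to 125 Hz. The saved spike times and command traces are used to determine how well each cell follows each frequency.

1. Identify the route of stimulation. Fields across cerebellar folds can recruit opposing populations, giving thalamic spikes two phases that cancel when averaged. A pipette supplies one depolarizing half-cycle to one cell, so standard scoring applies.
2. Convert spike times to phases θ and plot them, to see where firing clusters.
3. Calculate the phase-locking value, |mean(exp(iθ))|, at each frequency, because it summarizes a single cluster well.
4. Compare it with 2.1/√N, the 1% chance level for N independent spikes. Adjust for the number of frequencies, since repeated testing adds false positives.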